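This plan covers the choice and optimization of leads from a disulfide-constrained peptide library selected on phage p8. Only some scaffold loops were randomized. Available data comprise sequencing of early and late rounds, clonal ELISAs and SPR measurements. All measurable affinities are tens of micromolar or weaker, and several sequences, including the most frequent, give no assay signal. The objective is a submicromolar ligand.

**Parent selection.** Any clone that enriches early and becomes dominant will advance beside the best confirmed binder, even if both assays are negative. Its binding will be recorded as unconfirmed. This decision matters most because avidity and repeated selection can recover binders below both detection limits, and initial affinity need not predict final affinity. Requiring a positive assay could eliminate the best parent.

**Competition.** Candidate phage will be titrated to a usable signal and challenged with a confirmed peptide binder. Inhibition will suggest an overlapping site. Lack of inhibition will not disqualify a candidate, which may bind elsewhere.

**Mapping.** Every non-cysteine position, including those in unrandomized loops, will be replaced individually with NNK. Pooled variants will undergo about two rounds of panning. From each amino acid's frequency at each position before (F0) and after (F1), gains will be scored as (F1−F0)/(1−F0) and losses as (F1−F0)/F0. Conservation may reflect binding or folding, while preferences in untouched loops will flag possible additional contacts.

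**Exclusion.** Parallel panning will omit target. Candidates with unchanged recovery and preferences will be dropped.

**First maturation.** Untouched loops will be fully randomized in separate libraries with the original binding loops fixed. Display will remain on p8 to retain weak binders.

**Second maturation.** About ten improved clones will move to monovalent p3. Those with ELISA signals above twice background will seed libraries with promising secondary loops fully randomized and original loops softly randomized, using 70:10:10:10 nucleotide mixtures for about 50% mutation per residue. If none qualifies, we will continue on p8 or change parents.

**Confirmation and limits.** Several descendants will be synthesized, folded and measured by SPR, because similar ELISA signals can conceal very different affinities. Support for this approach is narrow and its success rate is unknown, so these measurements will decide which lineage continues.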